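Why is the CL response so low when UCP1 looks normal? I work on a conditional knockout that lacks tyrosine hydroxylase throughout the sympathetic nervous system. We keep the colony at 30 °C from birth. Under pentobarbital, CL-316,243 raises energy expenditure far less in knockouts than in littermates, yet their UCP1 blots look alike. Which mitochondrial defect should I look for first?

Running CL under pentobarbital is conventional, but in mice like yours it can produce a large deficit without any mitochondrial defect. Thermogenesis needs extra oxygen, the anesthetic suppresses breathing and cardiac function, and animals without sympathetic transmission probably cannot make up the shortfall. An anesthetized saline group would not correct this.

Repeat the experiment in conscious mice first. House them singly in metabolic cages at 33 °C and wait about 90 minutes. Give saline to see what handling alone does, allow everyone the same recovery time, then inject CL (1 mg/kg, subcutaneous). Record for three hours and subtract the settled baseline from the sustained mean, starting around minute 40 to miss the injection spike. Compare within sexes, adjust for body mass, and inspect activity.

Much of your gap may close, though some could remain. Support for this comes from limited work, and the mechanism is inferred, so also test CL-stimulated respiration in fresh brown fat digests, where circulation is irrelevant. If that is normal, along with depot size and respiratory chain proteins, the cause likely lies outside the tissue.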